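A label that can move independently may show its source in the wrong place. For example, microscopists use a spot of stained RNA to locate an active gene, but some transcripts gather far from either gene copy, possibly by drifting away after synthesis. Only staining the DNA as well establishes where the gene lies.

**Exercise**

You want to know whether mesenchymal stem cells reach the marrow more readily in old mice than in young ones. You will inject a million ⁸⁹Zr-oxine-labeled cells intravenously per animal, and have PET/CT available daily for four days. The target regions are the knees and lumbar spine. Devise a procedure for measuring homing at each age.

**Solution**

The scan detects a stand-in that has days in which to wander, so it will tend to overstate the cells' spread. Zirconium is equivalent to the RNA, and the injected cell to the gene. Metal freed by cell death accumulates in bone, inflating homing at both ages. A difference between skeletons could even pass for a difference in recruitment.

PET offers no second stain, and killed-cell controls only diagnose the error. Instead, get the released metal excreted with deferoxamine, which appears not to strip intact cells. Dose at 50 mg/kg intramuscularly, since oral absorption is poor. Begin 30 minutes before the cells and repeat three times daily until imaging ends. Include unchelated mice of each age, and count marrow and bone separately at necropsy. True marrow homing should withstand chelation.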